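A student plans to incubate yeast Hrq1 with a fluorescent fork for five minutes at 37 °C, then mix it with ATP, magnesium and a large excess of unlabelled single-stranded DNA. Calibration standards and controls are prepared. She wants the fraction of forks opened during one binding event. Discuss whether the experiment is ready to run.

The enzyme is held with one substrate before receiving the other, and such a choice can influence yield. It misleads when either order would serve the question, and the result of one is taken as the enzyme's limit. In multiple-turnover assays, Hrq1 can plateau near 30% after waiting with DNA but near 70% after waiting with ATP, so both orders should be compared there.

This student, however, is measuring a single binding event. The unlabelled DNA captures enzyme that is free or falls off, so the signal comes from molecules already on the fork. Preloading is therefore part of the definition of her measurement. Starting with the fork would leave no preformed complexes to follow.

She should proceed as planned, and report the amplitude, which may be only a few percent, as the single-turnover yield of preloaded Hrq1.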